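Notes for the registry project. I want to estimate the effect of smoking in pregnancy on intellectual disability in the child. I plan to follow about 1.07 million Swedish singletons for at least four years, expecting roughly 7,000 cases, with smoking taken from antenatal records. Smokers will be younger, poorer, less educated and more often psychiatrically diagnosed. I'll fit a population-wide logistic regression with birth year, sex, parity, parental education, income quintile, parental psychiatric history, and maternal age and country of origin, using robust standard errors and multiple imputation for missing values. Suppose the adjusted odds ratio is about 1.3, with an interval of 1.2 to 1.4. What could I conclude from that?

Let's ask what else could give us 1.3. With 7,000 cases, chance is a poor explanation, but the interval says nothing about bias. Smokers differ on nearly everything we measured, so they probably also differ on things we missed. The main candidate is parental cognitive ability, together with related inherited traits and home circumstances. Education, income and psychiatric diagnoses capture these only partly.

How much would need to remain? Our outcome affects about 0.65% of children, placing the threshold roughly 2.5 standard deviations into the tail of an underlying liability. There, a shift of only about 0.1 standard deviations raises the odds by 30%. As a rough illustration, that is one and a half IQ points in the children, which a residual parental difference of about three points could supply. Such a gap between smoking and non-smoking families with the same recorded education is entirely plausible. Familial confounding could therefore account for the whole association, and robust errors and imputation would leave it untouched.

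We might also worry that follow-up varies, since older children have had longer to be diagnosed and smoking has declined over time. Flexible adjustment for birth year should handle most of that, so it is a much smaller concern.

We could conclude that children of smokers have about 30% higher adjusted odds of diagnosis, but we could not conclude that smoking causes it. The likeliest reading is that much or all of the excess reflects family background. We should link siblings and compare pregnancies in which the same mother's smoking differed, adjusting for parity and birth year. I would expect that estimate to fall towards 1, although it will be less precise and more diluted by misreported smoking. An excess that persisted within families would make a considerably stronger causal case.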